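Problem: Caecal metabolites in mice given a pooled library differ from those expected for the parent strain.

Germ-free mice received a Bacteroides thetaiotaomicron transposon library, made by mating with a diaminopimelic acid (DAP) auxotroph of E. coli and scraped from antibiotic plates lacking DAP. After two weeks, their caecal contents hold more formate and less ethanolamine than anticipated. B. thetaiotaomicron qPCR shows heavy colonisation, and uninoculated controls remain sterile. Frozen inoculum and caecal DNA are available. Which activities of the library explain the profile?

First establish whether the E. coli donor is also in the mice. It carries the transposon and usually resists the antibiotic, leaving DAP starvation as the only barrier. Residual DAP, cross-feeding or escape from auxotrophy could let it reach the scraped pool. How often this happens is unknown, but E. coli able to grow in germ-free mice commonly reaches 10⁹ cells per gram. Your qPCR cannot see it, and the controls never received the pool.

1. Plate the actual inoculum, after outgrowth, aerobically with and without DAP. Bacteroides will not grow. Colonies only with DAP suggest donor, while colonies without it suggest an escapee or another contaminant. No colonies from N plated library cells limits the culturable donor fraction to about 3/N with 95% confidence.

2. If you find donor, add an independent counterselection that the recipient tolerates. Recheck purity and insertion diversity before reusing the library.

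3. Test the mice even if the plates are clean. Run shotgun taxonomic profiling, or at least E. coli qPCR, on the caecal DNA. Include germ-free samples, extraction blanks and a donor-spiked control. Confirm positives with donor-specific markers and culture, since DNA alone does not prove viability.

4. Calculate each species' load by multiplying its genome-size-corrected fraction of bacterial reads by total cells per gram from flow cytometry.

5. If only Bacteroides is detected, report monocolonisation with the detection limit. If donor is present, report a mixed exposure with both loads. If you cannot test, write "animals given the library" and say that donor carryover was not excluded.

With donor present, be cautious about formate, ethanolamine, acetate, lactate, succinate and ethanol, which E. coli makes or consumes. See whether they track donor load, although an absent correlation does not clear it. The stronger test is to reproduce the key differences with pure wild type or a verified donor-free library.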